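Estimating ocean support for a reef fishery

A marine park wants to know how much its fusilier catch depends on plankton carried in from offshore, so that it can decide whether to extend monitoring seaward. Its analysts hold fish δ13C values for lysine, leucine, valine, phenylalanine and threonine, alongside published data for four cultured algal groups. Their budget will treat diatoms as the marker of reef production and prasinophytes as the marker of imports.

Algae imprint carbon isotope patterns on essential amino acids, which fish inherit largely unchanged. Distinguishing diatoms from prasinophytes depends on isoleucine, whereas lysine can be spared. Using only the park's five would therefore base the budget on overlapping sources.

Evidence is limited to one library, so check first. Subtract each culture's panel mean, then cross-validate linear discriminant models with and without isoleucine, recentring for each. If the pair merges, measure isoleucine in the fish or pool the sources and withhold the import estimate. Even well-separated assignments show resemblance rather than diet proportions.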